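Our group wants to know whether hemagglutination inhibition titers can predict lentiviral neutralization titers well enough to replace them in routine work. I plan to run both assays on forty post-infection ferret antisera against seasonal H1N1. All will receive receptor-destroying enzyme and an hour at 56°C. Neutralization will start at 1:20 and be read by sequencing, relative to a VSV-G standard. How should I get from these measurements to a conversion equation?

Your equation depends most on whether the standard is indifferent to the antisera. Sera from influenza-infected ferrets have been described as inhibiting VSV-G lentivirus, without inhibiting the same particle bearing the retroviral envelope RdPro. An inhibited standard pulls neutralization titers down. A similar bias across sera could give you an excellent correlation with the wrong conversion, while an uneven bias could add scatter or change the slope.

1. Pick a candidate. RdPro is a usable standard and the place to start for ferrets, though its superiority has yet to be established. If your freezer holds only VSV-G, test that first.
2. Give three antisera the planned enzyme and heat treatment. Treatment does not excuse you from testing, as it might lessen the inhibition, create it or make no difference.
3. On one plate, run each against the candidate in duplicate, from 1:20 onward, with serum-free wells for comparison. Read infection directly, for example by reporter signal, because shares of sequencing reads cannot show that absolute infection is constant.
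4. Accept the candidate if infection remains close to the serum-free value at all dilutions. Otherwise repeat with the other envelope. If both decline, investigate cell viability and use neither as a denominator.
5. Add the accepted standard so that it supplies about 1% of the viral DNA recovered without serum.
6. For each well, divide test reads by standard reads, then divide by the same ratio from serum-free wells. Fit the curve and take the reciprocal dilution giving 0.5 as the titer.
7. Regress log2 neutralization titer on log2 hemagglutination inhibition titer, and judge whether the prediction intervals are narrow enough for your routine work.

Redo the pilot for antisera from another source or treatment, and build the conversion only from titers whose standard passed step 4.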